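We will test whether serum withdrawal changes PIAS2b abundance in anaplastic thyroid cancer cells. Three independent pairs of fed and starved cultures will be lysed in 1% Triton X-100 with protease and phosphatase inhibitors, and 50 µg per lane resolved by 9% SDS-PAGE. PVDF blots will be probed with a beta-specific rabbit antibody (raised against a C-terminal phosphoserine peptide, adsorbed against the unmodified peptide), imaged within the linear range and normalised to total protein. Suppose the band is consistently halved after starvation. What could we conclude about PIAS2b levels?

The way this antibody was made determines what the band measures. Immunising with a phosphoserine peptide gives some antibodies that need the phosphate and others that recognise the surrounding sequence regardless. Adsorption against the unmodified peptide removes the second group. What remains may well be beta-specific, because of its C-terminal sequence, but it has also been deliberately made phospho-specific.

The signal therefore follows the amount of PIAS2b multiplied by the fraction phosphorylated at that serine. As an illustration, a fall from 60% to 30% phosphorylation would halve the band with no loss of protein. A change that large is entirely plausible, since serum withdrawal lowers growth-factor signalling within minutes to hours and cell-cycle kinase activity over roughly a day. Phosphates commonly turn over in minutes, whereas protein levels usually take hours to change. Phosphatase inhibitors only preserve the state at lysis, and linear imaging and total-protein normalisation cannot separate the two explanations.

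Extraction is a secondary concern. PIAS proteins associate with chromatin and other nuclear structures, which 1% Triton can leave in the pellet. Half of the previously soluble pool would have to move there to explain your result. That is less likely than a phosphorylation change, and is easily checked by lysing directly in SDS.

You could conclude that starvation roughly halves the Triton-extractable PIAS2b phosphorylated at this site, but you could not conclude that PIAS2b abundance has fallen. To measure that, probe whole-cell SDS lysates with a phosphorylation-independent antibody, such as one against a shared PIAS2 region, identifying the beta band by size and isoform-specific knockdown. Lambda phosphatase treatment should abolish your present signal while sparing the total signal. If total PIAS2b also halves, abundance has fallen, and if it holds steady, the change lies in phosphorylation or extractability.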